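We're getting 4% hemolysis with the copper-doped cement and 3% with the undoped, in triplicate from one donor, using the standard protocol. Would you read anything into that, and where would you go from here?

I wouldn't attribute that one point gap to copper yet, since triplicates from one donor only show technical scatter. More useful is that both fall in the slightly hemolytic band of ASTM F756 (2 to 5%), suggesting the base cement contributes.

- Repeat with at least three donors and fresh cement batches, comparing the pair within each donor.
- Add a 24 hour reading with its own controls and blanks. If the cement keeps exchanging ions, the short test may understate lysis and hide a difference.
- Measure supernatant pH, the likeliest shared cause. If it has shifted, cure fully and presoak for 24 hours, reporting both conditions.
- Respin the supernatant and subtract blood-free cement blanks, because fines inflate absorbance.
- Test extracts alongside direct contact. Lysis only on contact implicates the surface.

If copper is consistently worse at either time, measure its release and try a lower loading. If both stay below 5% at both times without a consistent difference, report that and move on.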